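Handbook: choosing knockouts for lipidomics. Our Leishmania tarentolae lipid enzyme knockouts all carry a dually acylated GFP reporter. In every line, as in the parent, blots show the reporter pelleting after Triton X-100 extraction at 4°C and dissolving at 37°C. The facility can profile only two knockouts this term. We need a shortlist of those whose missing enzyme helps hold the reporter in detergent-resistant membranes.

1. Keep every candidate for now. Cold can leave even weakly held reporter insoluble, and warmth releases even tightly held reporter, so matching blots can conceal large defects.
2. Find an intermediate temperature where the parent's reporter just starts dissolving, because weakened association gives way there. Try several around 20°C, a starting value with little evidence behind it.
3. Extract all lines in 1% Triton for 10 minutes at that temperature, alongside 4°C and 37°C. Use pre-equilibrated buffer and a controlled block, since drift can mimic a defect.
4. Collect pellets at 1,000 × g for 5 minutes. Clear supernatants at 17,000 × g for 10 minutes at extraction temperature. Blot equal proportions so the bands are comparable.
5. Confirm that cytosolic GFP controls stay soluble, to exclude incomplete lysis.
6. Compare background-subtracted pellet/soluble ratios at the intermediate temperature by Welch's t-test, using at least three biological replicates to capture culture variation.
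7. Shortlist the clearest decreases after checking membrane localization microscopically. Reduced acylation or altered anchoring proteins could also explain them, so lipid changes are not guaranteed.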